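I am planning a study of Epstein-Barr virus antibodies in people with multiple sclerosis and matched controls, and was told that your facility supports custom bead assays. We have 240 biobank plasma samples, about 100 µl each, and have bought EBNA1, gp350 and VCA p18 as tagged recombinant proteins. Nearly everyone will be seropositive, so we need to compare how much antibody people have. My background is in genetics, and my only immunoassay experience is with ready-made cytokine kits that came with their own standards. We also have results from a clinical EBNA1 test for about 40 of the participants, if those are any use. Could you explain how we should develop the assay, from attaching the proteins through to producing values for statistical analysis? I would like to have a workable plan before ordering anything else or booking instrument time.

I would build a three-antigen IgG assay, calibrated against pooled plasma.

- Couple each protein to its own magnetic carboxylated bead region using EDC/sulfo-NHS, starting at 5 µg per million beads in amine-free buffer. Include blank and tag-control beads.
- Pilot a dozen samples spanning your clinical EBNA1 results at 1:100 to 1:100,000. Overlay unscaled curves, choosing dilutions that avoid any shared ceiling.
- Incubate 2,000 beads per region with diluted plasma for an hour, wash, add PE anti-human IgG (2 µg/ml, 30 minutes), wash and read at least 50 beads per region.
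- Run duplicates, keeping matched pairs together, with a pool dilution series, blanks and two controls on every plate.
- If curves match the pool's apart from sideways shifts, interpolate background-corrected median fluorescence on five-parameter curves, multiply by dilution and analyze log units.
- If plateaus differ widely, height can reflect antibody level, which midpoint titers (EC50s) discard. Use log(antigen-bead/blank-bead signal) at one dilution, trying 1:100, or area under the curve as semiquantitative values.

Use the 40 clinical results to check each readout's rank agreement, and couple enough beads for the whole study at once.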